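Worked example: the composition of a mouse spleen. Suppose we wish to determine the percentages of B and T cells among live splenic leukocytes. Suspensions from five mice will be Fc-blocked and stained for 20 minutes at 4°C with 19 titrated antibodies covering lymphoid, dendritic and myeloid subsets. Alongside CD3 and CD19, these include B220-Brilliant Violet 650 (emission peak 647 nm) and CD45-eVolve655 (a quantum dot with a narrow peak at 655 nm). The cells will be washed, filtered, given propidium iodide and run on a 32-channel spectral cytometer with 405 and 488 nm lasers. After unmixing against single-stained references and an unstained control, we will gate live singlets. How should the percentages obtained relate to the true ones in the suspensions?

A spectral cytometer records each cell's emission across many channels. Unmixing then finds the combination of reference spectra that best reproduces that signal, with the unstained control supplying the autofluorescence. Two dyes can be separated when their overall signatures differ enough, even if their peaks nearly coincide.

With peaks only 8 nm apart in an already crowded panel, Brilliant Violet 650 and eVolve655 might seem likely to be confused, particularly as B cells carry both B220 and CD45. For that to distort the percentages, the signatures would need to be so alike that unmixing noise blurred positive cells into negative ones. Here they differ in several ways. The quantum dot gives a narrow, nearly symmetrical peak and is appreciably excited at 488 nm as well as 405 nm. Brilliant Violet 650 is a tandem dye with a broader peak, a tail towards the far red and some residual blue emission from its donor, and it responds very little to 488 nm. The single-stained references capture these differences across the 32 channels.

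The overlap will still add some spread, slightly widening the populations. However, CD45 and B220 are abundant, so positive cells lie far from negative ones, and modest broadening moves very few across a gate. B and T cells are also identified by their own markers, CD19 and CD3. Fc blocking and titration limit nonspecific staining, while the propidium iodide and singlet gates remove dead cells and doublets.

We therefore select CD45-positive live singlets and count CD19-positive, CD3-negative events as B cells and CD3-positive, CD19-negative events as T cells. **The measured percentages should closely match the true ones in the suspensions**, within ordinary counting and gating error. Typical values would be roughly 50–60% B cells and 25–35% T cells, varying with strain and age.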